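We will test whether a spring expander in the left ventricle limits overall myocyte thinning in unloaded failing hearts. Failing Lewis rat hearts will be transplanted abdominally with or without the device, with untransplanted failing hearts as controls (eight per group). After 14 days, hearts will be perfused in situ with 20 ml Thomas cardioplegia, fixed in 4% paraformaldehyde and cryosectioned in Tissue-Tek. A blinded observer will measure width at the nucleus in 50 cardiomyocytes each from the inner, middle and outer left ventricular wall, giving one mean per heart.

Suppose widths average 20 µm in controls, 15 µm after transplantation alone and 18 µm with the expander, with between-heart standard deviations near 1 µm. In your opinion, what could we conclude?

Cell width depends on the state in which a heart is fixed as well as on how much myocyte there is. Your cardioplegia should largely remove differences in contraction, but the spring may hold the ventricle distended while an unsupported graft collapses. Stretching a cell at constant volume makes it narrower, however, so this would tend to hide a benefit of the expander. It could affect the exact size of the effect, but would not explain wider cells in that group.

The wires could also cause local swelling or hypertrophy that looks like general preservation. Yet going from 15 to 18 µm means roughly 44% more cross-sectional area. If the change were confined to the inner third of your sample, those cells would have to average about 24 µm, well above even the failing controls. That is unlikely from focal contact at 14 days, and your measurements by layer would readily reveal it. Shrinkage from the shared processing should be similar across groups.

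You could conclude that the expander limits, but does not abolish, average left ventricular myocyte thinning at 14 days. Width falls by 25% with transplantation alone and by 10% with the device, so about 60% of the loss is prevented. The 3 µm benefit is convincing with eight hearts per group, with a 95% confidence interval of roughly 2 to 4 µm. Whether the preserved width brings better contractile function would need a separate measurement.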